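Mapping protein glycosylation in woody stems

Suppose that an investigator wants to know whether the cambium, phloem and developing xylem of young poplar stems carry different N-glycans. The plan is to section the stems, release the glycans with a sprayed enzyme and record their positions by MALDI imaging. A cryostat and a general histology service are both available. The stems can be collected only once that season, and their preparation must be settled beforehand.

The most consequential choice is how to preserve the tissue. Cryosectioning is quick and familiar from metabolite imaging, but it can fail completely for plant N-glycans. Soybean nodules yield dozens of glycans when fixed in formalin and embedded in paraffin, and no identifiable ones when sectioned fresh-frozen. Experience varies among laboratories, and a stem need not behave like a nodule. Paraffin is therefore a sensible starting point to be tested on poplar, although a suitably modified frozen method could prove its equal.

Place intact stem segments in 10% formalin for 24 hours. Material snap-frozen at collection is acceptable if it is then fixed. Rinse, dehydrate and clear the segments before embedding them in paraffin at 60°C. Mount 7 µm sections on conductive slides, remove the wax and rehydrate them. For antigen retrieval, steam the slides for 30 minutes in citraconic buffer at about pH 3.

Conventional protocols next replace the buffer with water. Omit this step and dry the slides in a desiccator at once. Apply the Dj variant of PNGase H+, which is most active near pH 2.6, in 15 spray passes at 105 U/mL and 25 µL/min. Digest for two hours at 37°C in a humid chamber, then coat with matrix and acquire the images. Taken together, this enzyme and direct drying recover a wider range of compositions than PNGase F after a water exchange, roughly doubling the core-fucosylated ones in nodules.

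Before the seasonal collection, prepare frozen and paraffin sections from neighbouring segments of a spare stem, and digest them with a single batch of enzyme. Add a paraffin slide that does undergo the water exchange, to assess that step separately. Compare how many glycans appear on the tissue and where they lie. The poplar collection should go into formalin unless the frozen sections do as well in both respects.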